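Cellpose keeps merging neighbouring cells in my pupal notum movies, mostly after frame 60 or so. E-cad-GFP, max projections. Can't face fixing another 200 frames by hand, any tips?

Since it starts late, my first guess is that bleaching or focus drift is weakening the junctions. Compare raw stacks at frames 10 and 100. Uniformly dimmer junctions suggest bleaching, while junctions at the edge of the stack mean drift. If they've left the stack entirely, you'll need more z margin next time.

If the slices look good but the projection is hazy, replace the max projection with a surface projection, using Local Z Projector in Fiji, to exclude cuticle and deeper signal. For dimming, denoise lightly and normalize each frame separately. If the junctions still look sharp, check cell size, because divisions shrink notum cells and your diameter setting may now be too large. Test changes on five bad frames, including a diameter 20 to 30% smaller.

If merges persist, put your hand corrections to work by fine-tuning the Cellpose model on five to ten corrected frames or crops, mostly late ones. Label every cell in each, and check a frame you didn't train on before rerunning the movie. EPySeg is a good alternative built for epithelial outlines.

Finally, track the masks in TrackMate or Tissue Analyzer and flag cells whose area suddenly doubles, so you only visit the likely errors.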